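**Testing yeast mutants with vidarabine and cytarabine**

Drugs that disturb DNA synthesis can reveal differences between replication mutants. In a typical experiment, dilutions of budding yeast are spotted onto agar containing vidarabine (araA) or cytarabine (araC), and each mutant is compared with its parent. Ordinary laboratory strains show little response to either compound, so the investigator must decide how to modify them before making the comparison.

Express two human enzymes, adenosine kinase (ADK) to activate araA and deoxycytidine kinase (DCK) to activate araC. Assay suitably prototrophic strains on defined medium lacking thiamine, adenine, uracil and leucine. Under these conditions enough drug enters unaided, and initial phosphorylation is the limiting step. The familiar combination of a transporter and one kinase therefore spends a gene on unnecessary uptake, while DCK alone risks poor araA activation. The kinase pair is sufficient in W303. For other backgrounds or media, first confirm that an engineered Pol δ proofreading mutant is inhibited.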